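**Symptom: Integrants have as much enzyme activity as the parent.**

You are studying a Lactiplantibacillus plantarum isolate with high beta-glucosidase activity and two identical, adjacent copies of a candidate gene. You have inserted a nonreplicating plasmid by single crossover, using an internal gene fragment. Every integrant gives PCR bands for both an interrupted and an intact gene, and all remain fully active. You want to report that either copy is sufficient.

These bands appear whichever copy the plasmid enters. Recovery can heavily favor one copy, so every integrant may still carry the one that drives activity. Redundancy has not yet been shown.

**Locate each insertion.** Run long PCRs from a plasmid primer to a primer upstream of the duplication, and to one spanning the junction between repeats. Check product sizes and confirm that the duplication remains.

**Count independent events.** Type about twelve integrants from separate transformations. If both classes occur, compare them. A class absent from n clones has a 95% upper bound of 1 − 0.05^(1/n) on its share, which could be zero.

**Pursue the missing copy.** Try a replacement construct with an arm specific to its position, and map again, since success is uncertain. Look for a strong gene reading across the junction and for transcript far above twice the single-copy level. Compare promoterless, native promoter, and junction-plus-promoter reporters while monitoring growth.

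**Limit the claim.** Call only the interrupted copy dispensable. Reporters can implicate the other, but only disrupting it can prove it necessary.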